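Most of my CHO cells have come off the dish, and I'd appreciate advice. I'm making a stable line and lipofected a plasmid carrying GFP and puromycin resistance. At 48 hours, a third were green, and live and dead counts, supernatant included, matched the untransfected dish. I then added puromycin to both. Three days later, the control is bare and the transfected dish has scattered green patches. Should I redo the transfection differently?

Standard lipofection followed by selection has one weakness, which is that nothing blocks apoptosis caused by delivery. When that kills many cells in the first two days, having the caspase inhibitor Q-VD-OPh present from just before transfection can help. Your counts were normal until puromycin went in, however, so this is ordinary selection removing cells without resistance. Carry on without an inhibitor. Replace the selective medium every two or three days, expect further losses as transient expression fades, and pick green colonies after roughly two weeks.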